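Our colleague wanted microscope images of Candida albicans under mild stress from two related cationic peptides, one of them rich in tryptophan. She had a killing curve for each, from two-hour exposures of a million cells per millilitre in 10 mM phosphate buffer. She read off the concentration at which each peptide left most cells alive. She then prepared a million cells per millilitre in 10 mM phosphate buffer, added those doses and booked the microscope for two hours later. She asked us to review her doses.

Reading doses straight from buffer killing curves is the usual approach, and it fails when the experiment moves into growth medium. There, a salt-sensitive peptide may need tens of times its buffer killing concentration to inhibit growth, while a tryptophan-rich relative may inhibit a dilute culture with no increase at all. Her cells, however, stay in the same buffer, at the same density, for the same time. Nothing changes that could separate the peptides in this way. Her curves apply directly, and she should go ahead with both doses.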